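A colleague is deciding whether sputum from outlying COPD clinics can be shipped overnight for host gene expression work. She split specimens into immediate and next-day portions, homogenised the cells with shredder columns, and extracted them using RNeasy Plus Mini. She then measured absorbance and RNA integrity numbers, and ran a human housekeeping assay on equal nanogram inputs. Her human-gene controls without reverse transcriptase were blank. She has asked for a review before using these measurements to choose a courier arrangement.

The blank controls used human primers, so they say nothing about bacterial DNA. Shredders are not designed to break bacterial walls, and the gDNA eliminator captures only released DNA. If bacteria multiply overnight, their DNA could inflate absorbance, reduce human RNA input and imitate shipping damage.

She should repeat the extraction with about one million cells in 350–600 µL of RLT Plus, vortexing for 5 minutes with mixed 0.5 and 1.0 mm ceramic beads. After 1 minute at 12,000 × g, the supernatant goes through the eliminator, and RNA is purified from the flow-through. Repeated DNase would introduce the very degradation she is assessing.

This approach has limited validation, so she should compare portions with and without beads by universal bacterial PCR, omitting reverse transcription and first testing the polymerase without template.

Remaining bacterial RNA confounds integrity numbers. She should instead amplify roughly 75 and 400 bp regions of one human housekeeping transcript and calculate ΔCt = Ct(long) − Ct(short). With comparable efficiencies, a wider gap overnight argues for faster transport.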